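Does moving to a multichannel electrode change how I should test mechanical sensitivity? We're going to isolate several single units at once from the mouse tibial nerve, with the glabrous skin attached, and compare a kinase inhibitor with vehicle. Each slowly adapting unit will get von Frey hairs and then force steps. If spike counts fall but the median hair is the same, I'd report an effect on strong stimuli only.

Measure each unit's threshold on a continuous, feedback-controlled force ramp, whatever the electrode. Drive a flat 0.8 mm tip from 0 to 100 mN over 10 seconds and read the force at the first spike.

In mouse skin-nerve recordings, firing can drop while von Frey medians stay identical, and discrete hairs can tie despite a real shift. The concern rests on sparse recordings and that reasoning, rather than a direct comparison of methods. Add the ramp, compare within fiber class, and write "strong stimuli only" only if the confidence interval for the difference excludes a meaningful shift.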